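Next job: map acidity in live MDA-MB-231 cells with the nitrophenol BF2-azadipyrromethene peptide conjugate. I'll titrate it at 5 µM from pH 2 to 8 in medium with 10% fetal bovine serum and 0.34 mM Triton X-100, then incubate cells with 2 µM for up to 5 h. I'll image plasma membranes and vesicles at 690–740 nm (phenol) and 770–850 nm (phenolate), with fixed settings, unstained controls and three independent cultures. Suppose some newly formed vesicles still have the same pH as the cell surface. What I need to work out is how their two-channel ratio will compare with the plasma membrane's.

I start from the fact that the ratio reflects the balance of phenol and phenolate, weighted by their brightness and detection efficiency. Dye amount cancels, so a brighter vesicle needn't have a different ratio.

What else differs? Polarity and viscosity could change the two forms' emission unequally or shift the pKa, and taking a ratio wouldn't cancel that. But a newly formed vesicle is made from plasma membrane, with the dye still facing what was just extracellular fluid. I would need a substantial change in its immediate surroundings to mimic acidification, and curvature or early lipid sorting is unlikely to supply one. With a nitrophenol well above its pKa, a modest shift would also leave nearly all the dye as phenolate.

My calibration is less well matched, because Triton micelles and serum proteins aren't a cell membrane. That could offset the absolute pH I assign. However, the offset should be shared by the surface and fresh vesicles, and comparing their raw ratios doesn't use the calibration at all.

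Background is less certain to cancel, since a thin membrane region includes more surrounding medium than an internal vesicle does. This matters mainly in the weak phenol channel, so I would subtract local background and avoid interpreting ratios near the noise floor.

I expect those vesicles to have essentially the same ratio as the plasma membrane, with strong 770–850 nm emission and little at 690–740 nm. The phenol-to-phenolate ratio should rise only as they acidify into the dye's responsive range, so mildly acidified vesicles may also resemble the surface.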